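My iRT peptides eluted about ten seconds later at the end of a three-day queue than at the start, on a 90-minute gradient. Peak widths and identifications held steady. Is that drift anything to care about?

No, that's very good stability. Ten seconds is about 0.2% of your gradient and typically no more than one peak width. With steady widths and identifications, it's consistent with ordinary column aging or small changes in solvent composition or temperature.

Process the data as usual. Retention time alignment in DIA-NN, Spectronaut or MaxQuant handles a shift that size easily, and scheduled PRM windows of a few minutes have ample room for it.

For future queues, I'd take a closer look if you see any of these:

- The drift reaches a minute or so, or peaks approach the edges of scheduled windows.
- Retention times jump abruptly between consecutive injections.
- Backpressure climbs, peaks broaden or identifications fall.

Save this queue's iRT times and pressure trace as a reference for how the system looks when it's running well.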